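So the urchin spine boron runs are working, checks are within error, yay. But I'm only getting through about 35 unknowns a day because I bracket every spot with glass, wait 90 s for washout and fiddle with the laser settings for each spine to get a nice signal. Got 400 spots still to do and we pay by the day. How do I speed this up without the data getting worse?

Fix the laser settings, bracket less often and shorten the washout, then run it all as an automated sequence. Doubling your throughput is a reasonable target, which would take the remaining job from about twelve days to six.

Start with the settings, because adjusting them keeps you at the controls and can change fractionation between samples and standards. Choose the spot size, fluence and repetition rate that worked on your lower-boron spines, check that the richest stay within detector range, and leave them there. Use them for the glass and checks too, since a sample spot wider than the glass's can bias δ11B (probably upwards on a Neoma MS/MS with a nanosecond laser, and downwards on older instruments). If one setup really can't cover everything, use two batches, each with standards at its own spot size and settings. Keep the ablation time as it is, since that buys your precision.

Next, run glass every five unknowns, with a carbonate check every ten to fifteen. You can test this for free by reprocessing a good day using only every fifth glass. If the checks and unknowns barely move, you're fine. If they scatter more, try every third, and keep the brackets tighter while the instrument warms up.

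For washout, look at your existing traces to see when 11B returns to baseline, especially after glass, and add a margin. Around 30 to 40 s is often enough, but leave a clean stretch for the gas blank. If the first spot after glass differs systematically from the rest, keep a longer wait there only.

Photograph the mounts and choose spots before the booking, aiming for dense calcite, since pores and resin give poor signal. Load as many mounts together as possible to save purges, and ask whether the queue can run into the evening at the same day rate.

On the first faster day, repeat about ten spots beside earlier ones, including a few that were run wider than the glass, if any were. If they agree and the checks show their usual scatter, run the rest. If only the wider ones disagree, suspect their earlier values. Otherwise, restore the washout or tighter bracketing one at a time to find which mattered.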